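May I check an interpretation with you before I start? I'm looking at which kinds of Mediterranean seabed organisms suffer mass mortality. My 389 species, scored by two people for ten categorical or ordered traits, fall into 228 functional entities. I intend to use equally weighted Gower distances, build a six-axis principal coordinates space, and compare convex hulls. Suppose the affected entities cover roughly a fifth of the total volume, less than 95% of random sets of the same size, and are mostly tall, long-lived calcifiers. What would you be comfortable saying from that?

I'd be comfortable saying that recorded mass mortality is concentrated in a restricted part of the trait space, about a fifth of the volume defined by your species, and that the affected entities are mostly tall, long-lived calcifiers. They are more alike than you'd expect from drawing the same number of entities at random.

I do pause over squeezing ten mixed traits into six Euclidean axes, since Gower distances won't be reproduced perfectly. Could that manufacture the clustering? The affected entities would have to be unusually spread out along precisely the dimensions you dropped. But six axes is a generous allowance for ten traits, particularly when features such as height, longevity and growth rate tend to covary, and the discarded axes are those carrying the least variation. Your random sets also go through the same ordination, so they share its distortions. And you can read the tall, long-lived, calcifying profile straight from the trait table without any ordination. I don't see compression changing the conclusion.

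I'd report the fifth as a share of this six-axis space, because hull percentages depend on the number of dimensions, and put the random-set distribution beside it, because that comparison is your evidence for selectivity. Ecologically, the mortality falls on the kinds of organisms that build three-dimensional habitat and are slow to replace, so it is reasonable to say that those functions are particularly at risk.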